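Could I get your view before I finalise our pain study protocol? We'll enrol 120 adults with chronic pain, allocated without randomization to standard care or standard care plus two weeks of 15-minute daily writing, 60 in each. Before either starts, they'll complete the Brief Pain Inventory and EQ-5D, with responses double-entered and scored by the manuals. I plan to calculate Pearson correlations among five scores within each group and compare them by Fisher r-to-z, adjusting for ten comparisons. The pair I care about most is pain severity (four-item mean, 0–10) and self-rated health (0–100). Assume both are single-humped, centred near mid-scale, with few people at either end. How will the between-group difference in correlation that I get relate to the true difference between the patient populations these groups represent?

I first ask what separates the groups besides their labels. Writing cannot, because measurement comes first. Nonrandom allocation may produce different case mixes or score ranges, but those belong to the populations you want to compare.

Could bounded, coarse scores manufacture a difference? That would need substantial floor or ceiling pile-up, especially in one group. Your scores are centred with sparse extremes, severity moves in quarter points, and even health ratings rounded to tens would weaken a correlation by only a few percent, similarly in both groups.

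Would measurement error cancel? Not exactly, since equal unreliability shrinks both correlations and hence their difference. That matters for underlying pain and health, but your target is the correlation between questionnaire scores, collected identically in both groups.

I therefore expect your difference to be an approximately unbiased but noisy estimate of the true population difference. Its standard error in Fisher z units is √(2/57), about 0.19, giving a 95% margin of ±0.37, or roughly ±0.3 in r for moderate correlations. With Bonferroni adjustment, significance needs a z difference near 0.53, so modest true differences will usually be missed. Any difference describes the baseline populations and says nothing about the effect of writing.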